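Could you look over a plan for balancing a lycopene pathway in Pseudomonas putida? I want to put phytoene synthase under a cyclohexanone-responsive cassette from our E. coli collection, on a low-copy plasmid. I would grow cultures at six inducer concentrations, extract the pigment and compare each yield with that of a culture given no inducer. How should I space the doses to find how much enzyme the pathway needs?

Before choosing doses, find out whether the cassette turns off in your production strain. Regulation in E. coli doesn't guarantee it. One TetR/PtetA cassette that switches there runs almost constitutively in an EM42-derived P. putida, even at low copy. Labs get differing results, and other Tet designs do induce in this species. Your regulator is a different one, so this is only a reason to test it.

Put GFP into your exact cassette and backbone. Grow three independent transformants each of P. putida and E. coli with and without cyclohexanone, using your usual dose and induction time. Include empty-vector cells of both hosts. Read fluorescence per OD, subtract the matching background and divide induced by uninduced. A response in E. coli confirms that plasmid and inducer work.

Bright uninduced P. putida means your zero dose already makes enzyme. If the ratio is also near 1, your six doses could all deliver the same amount, so try another regulator. If the cells go from near background to bright, space the doses logarithmically and start the titration.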